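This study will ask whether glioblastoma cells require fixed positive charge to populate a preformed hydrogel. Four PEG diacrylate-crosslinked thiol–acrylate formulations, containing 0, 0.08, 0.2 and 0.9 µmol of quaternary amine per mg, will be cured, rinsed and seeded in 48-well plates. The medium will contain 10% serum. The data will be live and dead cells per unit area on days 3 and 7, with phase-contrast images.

The primary analysis will compare the day 7 gap in live counts between charged and neutral gels under two preparations. Rinsed gels alone would overstate the need for charge, because dialysis plus ethanol raises neutral counts roughly tenfold and leaves highly charged counts unchanged. This unexplained effect is known for one line and gel family, and the design checks it in ours.

Each formulation, cast from sterile ingredients, will therefore have a rinse-only arm and an arm given several days of water dialysis followed by 1 hour in 70% ethanol. Both arms will receive three PBS washes and 1 hour in medium at 37°C, and will be seeded in one session with plastic controls.

Dead counts and morphology will be reported separately, since treatment increases dead cells at high charge, and early spreading at weak charge mostly gives way to rounding.

A persistent gap will be described as surviving treatment, with no claim that residues are absent. If neutral gels draw level, we will conclude that charge is unnecessary on treated gels and rank formulations from that arm.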